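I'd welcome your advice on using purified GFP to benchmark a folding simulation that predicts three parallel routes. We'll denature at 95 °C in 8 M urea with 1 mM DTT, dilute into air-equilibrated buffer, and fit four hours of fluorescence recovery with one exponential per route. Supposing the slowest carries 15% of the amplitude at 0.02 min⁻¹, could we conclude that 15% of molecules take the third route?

Your analysis takes the number of routes as given. When a model is handed a component that may not exist, it can fill that slot with something unrelated. In forensic DNA analysis, assuming an extra contributor can make one program's score support people who were never in the mixture, probably by giving them more opportunities to match.

Your spare slot has a likely occupant. Purified GFP appears to contain some immature protein that refolds and only then oxidises its chromophore. You could mistake that for confirmation of the simulation, while also understating each real folding fraction by 15% of its value.

So that result wouldn't establish a third route. Maturation typically gives 10–20% of recovery at just that rate, even without deliberate reduction. Repeat the denaturation with 5 mM dithionite, dilute into the same buffer without it, and fit reoxidation with one exponential. Ideally, do both experiments on variants that mature at different speeds, since a maturation phase should track each one's reoxidation rate. If the rates differ, investigate trapped intermediates or aggregation. If they agree, label the third phase maturation and test your simulation against the first two amplitudes, rescaled to sum to one.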